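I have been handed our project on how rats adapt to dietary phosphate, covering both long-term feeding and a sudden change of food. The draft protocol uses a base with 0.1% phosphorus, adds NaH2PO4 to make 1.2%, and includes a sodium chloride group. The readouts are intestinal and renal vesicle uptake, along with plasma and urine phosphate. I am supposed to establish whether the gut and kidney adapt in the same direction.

A quick run could lead me to announce that phosphate stimulates the gut while suppressing the kidney, when I had only shown an effect of one acidic food. The supplement adds 355 mmol of phosphate per kilogram, and roughly four fifths of that releases a proton at blood pH. My salt control leaves about 280 mmol of acid unaccounted for.

The main job is therefore to make the diets agree in pH. I can estimate the dibasic share as 1/(1 + 10^(pKa − pH)), taking pKa as about 7. Aiming for 7.2, I will try 41.3 g K2HPO4 with 17.7 g NaH2PO4 per kilogram. Then I will slurry each finished diet the same way, base included, and adjust until the meter readings match.

That recipe brings close to 2% potassium, so I must tally and balance potassium as well as sodium. I also want blood bicarbonate and urine pH, since foods of equal pH can still impose different acid loads.

Every group needs the same access to food and the same wait before sampling. With acidic food, restricted meals and free feeding can give opposite answers. I should also remember that an overnight fast may hide plasma differences. On the switch day I will weigh what is eaten and calculate phosphorus intake, because the low-phosphate animals may eat much more.

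Lower kidney uptake and higher urinary phosphate will confirm that the loading worked. I will rely on measured transport, which protein abundance may not follow, and make no claims about paracellular absorption.

I cannot assume acidity explains an intestinal rise. Support for that is slim, no mechanism is established, and other labs' findings conflict. If I see one, I will run the base, the acidic diet and the blend together with cations controlled. A rise with both supplements supports phosphate, while a rise with NaH2PO4 alone points to the formulation.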